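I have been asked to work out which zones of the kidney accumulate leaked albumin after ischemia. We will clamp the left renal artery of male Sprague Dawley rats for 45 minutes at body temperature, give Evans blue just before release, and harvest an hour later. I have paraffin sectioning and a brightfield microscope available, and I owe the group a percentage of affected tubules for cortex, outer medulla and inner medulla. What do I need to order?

Counting blue tubules is the natural first move, and it would give me nearly zero. In this model the cut kidney is dark blue throughout, yet escaped dye does not show by brightfield in thin fixed sections. Vessels stay blue, so I could easily believe the tracer was reporting properly.

I need to stain albumin itself. That is workable, though it has not been shown to beat dye on matched sections, and it won't date the albumin's arrival.

I'll quench endogenous peroxidase, then apply rabbit monoclonal anti-albumin, 1:1000 in 10% goat serum, overnight at 4 °C. Next come peroxidase-conjugated secondary at 1:400 for 50 minutes, diaminobenzidine (DAB) for five minutes and hematoxylin for one. Since hemoglobin also develops DAB, I need no-primary and DAB-only slides from injured kidneys.

With those satisfactory, I'll first try scoring the percentage of tubules in each zone with brown lumens or diffuse cytoplasmic staining, ignoring normal vascular staining and small absorption droplets.

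I'm ordering the antibody and keeping the dye for photographs of the bisected kidneys.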